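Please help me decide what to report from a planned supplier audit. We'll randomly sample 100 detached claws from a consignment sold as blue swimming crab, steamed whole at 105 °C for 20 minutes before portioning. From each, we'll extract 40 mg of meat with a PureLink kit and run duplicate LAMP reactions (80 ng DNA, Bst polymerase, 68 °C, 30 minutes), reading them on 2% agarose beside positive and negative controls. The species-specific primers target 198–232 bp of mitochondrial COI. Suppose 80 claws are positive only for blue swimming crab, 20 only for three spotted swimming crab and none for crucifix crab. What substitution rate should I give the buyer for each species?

Let's start with what steaming does to the target. Heat fragments DNA, so we might worry that a species could be present and fail to amplify. But we need only about 200 intact base pairs from a mitochondrial gene present in many copies per cell. Twenty minutes at 105 °C is much milder than canning and should leave plenty of such pieces in 80 ng of DNA. We can also check this against the results. Destructive heating would leave claws negative in all three assays, whereas every one of our 100 amplified for exactly one species. There are no blanks in which crucifix crab could be hiding.

Next, could juices shared during steaming, or cross-reacting primers, give us the wrong identity? Either would tend to add a second signal on top of the claw's own abundant DNA, so we would see double positives. We have none, and each extract comes from a single claw, so we can count the identifications directly.

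That gives us 20 substituted claws in a random sample of 100. The standard error is about four percentage points, and the 95% interval is roughly 13–29%. For a species found in none of 100, the one-sided 95% upper limit is about 3%.

With the controls behaving properly, we should tell the buyer that an estimated 20% of the claws are three spotted swimming crab (95% confidence interval about 13–29%). Crucifix crab was not detected, so its observed rate is 0%, with up to about 3% still compatible with the sample. The remaining 80% (about 71–87%) are blue swimming crab as labelled. We should state that these rates are by number of claws, since proportions by weight could differ.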